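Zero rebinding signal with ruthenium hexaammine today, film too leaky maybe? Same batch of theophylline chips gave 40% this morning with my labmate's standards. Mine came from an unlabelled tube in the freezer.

My best bet is the unlabelled tube. The same batch gave 40% this morning, so a leaky film is unlikely, and your standard could be the wrong compound, too dilute or just buffer. Theophylline is quite stable, so identity and concentration are bigger worries than degradation, although a concentrated stock can precipitate on freezing.

The quickest check is to take a chip that gave nothing, incubate it in your labmate's top standard and read it in your own probe solution. If the peak drops by about 40%, you have your answer. Run a buffer blank on another chip so that drift doesn't pass for binding.

Either way, retire the tube and make a fresh, labelled stock. Dissolving 18.0 mg of anhydrous theophylline in 10 mL of water or binding buffer gives 10 mM, and gentle warming helps. You can check a 50 µM dilution by UV, which should peak near 272 nm with an absorbance of about 0.5 in a 1 cm cell. Caffeine looks almost identical, so this won't prove what was in the old tube.

If the good standard also fails in your hands, compare readouts. If your labmate used ferricyanide, borrow that solution, because a very thin or anionic film may hinder ruthenium hexaammine too little after extraction for binding to show. If you both used ruthenium hexaammine, match the buffer, incubation time and rinse, since a long wash can remove bound theophylline.

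Then compare your peaks before rebinding with this morning's, using the same probe. Much smaller peaks suggest incomplete extraction, so repeat that step. Suspect leakage only if yours are much larger and close to those of a bare chip, in which case take fresh chips and run them side by side with your labmate.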